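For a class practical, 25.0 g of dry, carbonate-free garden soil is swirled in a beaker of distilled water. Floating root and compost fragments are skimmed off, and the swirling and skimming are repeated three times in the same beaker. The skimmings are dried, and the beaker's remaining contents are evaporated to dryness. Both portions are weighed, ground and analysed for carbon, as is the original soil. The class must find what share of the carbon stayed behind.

**1. When does preparing a sunken fraction cause it to lose organic matter?**

The known risk follows flotation in a dense sodium solution, such as iodide or polytungstate. Sodium saturates the particles, and washing out the salt afterwards frees organic matter that gets poured away. In those separations, the pellet should be dried without washing.

**2. Does that concern apply to this beaker?**

It does not. The flotation liquid was distilled water, so the soil was never loaded with sodium. Any carbon that dissolved in the beaker was also retained on evaporation. The class can take its weights and concentrations at face value, with no salt residue to consider.

**3. How is the share obtained?**

Use the normal mass balance, with masses in grams and concentrations in g/kg:

Share (%) = 100 × (residue mass × residue C) / (25.0 × original soil C).

Repeat for the skimmings and confirm that the shares total roughly 100%. Label the residue as carbon that did not float in water, since it includes waterlogged debris as well as carbon on minerals.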